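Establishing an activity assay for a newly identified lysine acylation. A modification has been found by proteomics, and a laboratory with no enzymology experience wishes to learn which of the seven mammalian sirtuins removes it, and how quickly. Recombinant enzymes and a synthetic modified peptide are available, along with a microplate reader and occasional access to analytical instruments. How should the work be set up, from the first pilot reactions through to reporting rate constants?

I would screen all seven enzymes by HPLC or LC-MS, which shows the product directly, then measure kinetics on the plate reader.

- For the pilot, incubate 1 µM enzyme, 100 µM peptide and 1 mM NAD+ in 50 mM HEPES pH 7.5, 150 mM NaCl and 1 mM DTT at 37 °C. Quench samples at 0, 15 and 120 minutes with 1% formic acid and freeze them until instrument time is available.
- Include controls lacking enzyme or NAD+, and unmodified peptide as a product standard.
- Check each enzyme on a known substrate: acetyl for SIRT1, 2 and 3, hydroxymethylglutaryl for SIRT4, succinyl for SIRT5, myristoyl for SIRT6 and acetylated H3K18 for SIRT7, which usually needs nucleic acid or nucleosomes.
- For kinetics, couple nicotinamide release to nicotinamidase and glutamate dehydrogenase, with 3 mM 2-oxoglutarate and 0.2 mM NADPH, reading at 340 nm. Subtract a blank without peptide, calibrate with nicotinamide and confirm that doubling the sirtuin doubles the rate. Very slow enzymes are better measured by HPLC.
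- For each hit, quantify deacylated peptide from a few plate reactions by HPLC. A peptide can stimulate NAD+ hydrolysis while staying modified, as hydroxymethylglutaryl peptide can with SIRT4, and the blank misses this. If product per nicotinamide is steady across times and peptide concentrations, multiply plate rates by that fraction. Otherwise use HPLC rates.

Measure initial rates below 10% conversion at eight peptide concentrations spanning 0.2 to 5 times Km, with saturating NAD+. Fit the Michaelis-Menten equation and report kcat, Km and kcat/Km with errors from three independent experiments, stating the conditions and any correction. If saturation is unreachable, report only kcat/Km.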